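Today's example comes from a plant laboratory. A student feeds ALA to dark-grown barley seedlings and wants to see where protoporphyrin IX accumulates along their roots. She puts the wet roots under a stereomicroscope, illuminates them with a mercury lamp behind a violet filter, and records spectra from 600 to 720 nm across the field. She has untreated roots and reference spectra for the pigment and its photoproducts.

What lies underneath her peak? You will say autofluorescence, which generally fades toward the red, and you may want to build that decline into the fit. But remember the lamp. Its filter can pass some red light, and wet roots reflect it. That light can tip the background upward in one pixel while its neighbour still slopes down.

So write each spectrum as nonnegative amounts of PpIX and photoproducts, plus b₀ + b₁(λ − 660)/60, and put no sign restriction on either b. A baseline forbidden to rise dumps the leakage into the residuals and pigment estimates, probably hiding weak PpIX.

Next, ask how certain each pixel is. Residual variance times (AᵀA)⁻¹, with A holding the model's components, gives the covariance. Count PpIX as detected where its amplitude exceeds about 3.9 standard errors, the 99.99% half-width.

Do not assume that a line suits roots. She should examine residuals from untreated ones, watching for other pigments, then add known PpIX signals to those spectra and see whether she recovers them.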